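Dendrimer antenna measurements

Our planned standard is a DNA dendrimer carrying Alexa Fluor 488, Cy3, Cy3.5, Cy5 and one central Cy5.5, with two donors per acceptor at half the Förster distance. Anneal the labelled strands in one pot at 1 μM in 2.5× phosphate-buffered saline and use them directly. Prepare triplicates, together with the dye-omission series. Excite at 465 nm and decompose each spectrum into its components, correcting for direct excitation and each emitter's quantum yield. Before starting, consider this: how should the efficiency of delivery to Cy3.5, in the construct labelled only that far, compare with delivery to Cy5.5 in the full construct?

Delivery to Cy3.5 should be higher, probably by a substantial margin, than delivery to Cy5.5 in the full construct.

Excitation from Alexa Fluor 488 reaches Cy3.5 in two steps, whereas reaching Cy5.5 takes four, and the efficiencies multiply. At half the Förster distance, an ideal step is about 98% efficient, giving roughly 97% and 94%. Real steps fall short because of linker flexibility, unfavourable orientations and missing or inactive dyes, which widens the gap. As an illustration, 70% per step would give 49% at Cy3.5 and 24% at Cy5.5. Transfers that skip a dye recover only part of this loss.

Could a poorly performing Cy5 upset the comparison? It is absent from the shorter construct and is a relay in the full one, so any quenching would lower only delivery to Cy5.5 and reinforce the same ordering. The dye-omission series will show at which stage the largest drop occurs. Because each emitter's quantum yield is corrected for, the lower Cy5.5 value will represent less energy arriving at the centre.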